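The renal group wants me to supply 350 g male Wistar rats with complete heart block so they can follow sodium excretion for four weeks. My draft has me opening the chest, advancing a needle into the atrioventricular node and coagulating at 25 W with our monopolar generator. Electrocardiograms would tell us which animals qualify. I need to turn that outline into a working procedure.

The needle needs the most thought. In Sprague-Dawley males of about 200 g, embedding one at 20–25 W often ends in sticking and fatal bleeding, while a blunt surface electrode gives four-week block in most. If my heavier Wistars respond alike, my draft would kill animals. I can't assume the advantage carries across strain, size or generator, particularly as labs get different results and needles serve some well.

I'll therefore compare both electrodes on fresh Wistar cadaver hearts at my settings, inspecting for sticking, torn muscle and aortic clearance. A needle that releases cleanly stays in contention. If it sticks, I'll try this first in a small approved pilot:

1. I'll polish a straight iron wire, 3 cm long and 0.8 mm across, to a rounded end and fix it to the pencil with insulating tape. I won't use 2.0 mm, which in the smaller Sprague-Dawley males usually contacts the aorta and causes lethal bleeding.
2. With the rat anesthetized, ventilated and given analgesia, and the return electrode on its back, I'll enter the right chest between ribs three and four.
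3. I'll move the right auricle aside with a sterile cotton swab and find the fat pad between it and the aortic root.
4. I'll rest the tip between pad and aorta, neither piercing muscle nor touching the vessel, and coagulate at 25 W for 3 seconds.
5. I'll look for P waves running independently of a slow, regular ventricular beat. If there is no block after a minute, I get one repeat.
6. I'll watch each rat closely for two hours and take five-minute recordings at weeks one, two and four.

Only live animals can show bleeding and durable block, so I'll tally first-hour bleeding deaths and four-week block over all operated rats. If deaths are few and most stay blocked, I'll start supplying the renal group. Otherwise, I'll change the tip or power first.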